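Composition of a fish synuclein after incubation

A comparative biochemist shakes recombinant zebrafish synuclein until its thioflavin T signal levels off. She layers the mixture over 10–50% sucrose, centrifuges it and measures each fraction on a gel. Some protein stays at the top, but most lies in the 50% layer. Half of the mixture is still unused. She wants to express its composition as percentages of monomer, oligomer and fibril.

The bottom band cannot yet be called fibril, because dense synuclein oligomers can settle there too. In plain buffer, however, they stay suspended during a spin that pellets fibrils.

Centrifuge the unused mixture without sucrose at 100,000g for 30 minutes, confirming that this clears preformed zebrafish fibrils. Divide the supernatant concentration by the starting concentration to obtain s. Then run that supernatant on the gradient and find m, the share of recovered protein lying where fresh monomer runs. The percentages are 100(1 − s) for fibril, 100sm for monomer and 100s(1 − m) for oligomer.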